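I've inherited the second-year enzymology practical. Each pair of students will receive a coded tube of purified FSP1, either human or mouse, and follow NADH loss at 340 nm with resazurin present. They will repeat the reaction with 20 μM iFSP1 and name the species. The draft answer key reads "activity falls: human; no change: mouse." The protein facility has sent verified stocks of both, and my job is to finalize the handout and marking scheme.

With this key, I'd expect nearly everyone to answer "human." It assumes that selectivity in cells carries over to a cuvette. The approximate IC50 values for this reaction are 0.33 μM for human and 13 μM for mouse, so even the mouse tubes would lose around 60% at 20 μM.

I need a concentration between the two curves. The geometric mean, √(0.33 × 13), gives about 2 μM, leaving students something like six-sevenths of the mouse rate and one-seventh of the human rate.

Those are only planning figures from thin evidence. Before printing, I'll take both stocks through 0.01–100 μM, watching for precipitation, with the class's own substrate mix. I'll subtract the no-enzyme slope, divide by the DMSO rate, fit 1/[1 + ([I]/IC50)^h] with the slope h free, and recalculate the dose.

Repeats on different days will give me marking bands, which must not overlap. Each bench gets both known enzymes for comparison, and an in-between answer calls for a titration. The handout will add that iFSP1 remains unsuitable for mouse cells.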